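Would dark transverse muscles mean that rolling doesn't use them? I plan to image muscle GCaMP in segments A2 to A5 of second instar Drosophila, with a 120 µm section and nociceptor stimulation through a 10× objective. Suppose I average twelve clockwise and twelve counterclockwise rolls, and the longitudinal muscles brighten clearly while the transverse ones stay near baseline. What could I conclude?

Best answer: You would be inferring absence from a partial view, taken from the side you stimulate. A stimulus that sets an animal's posture also sets what such a view can contain. Here, muscles working near the stretched side of the body could be missed or averaged away, and wrongly declared idle.

Larvae roll toward nociceptive input, and your trigger puts muscles contracting into the C-bend before the lens about eight times in ten, probably because the closer nociceptors are excited more. Balancing rotation directions does not balance phases. Indeed, transverse muscles have been reported to brighten in relaxing views.

Sort your rolls by visible phase, report both counts, and write "undetected in contracting views" where that applies. To go further, collect relaxing views, at about six rolls apiece, or drive the downstream Goro command neurons, which can show either phase. Then check whether the transverse muscles both brighten and shorten.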